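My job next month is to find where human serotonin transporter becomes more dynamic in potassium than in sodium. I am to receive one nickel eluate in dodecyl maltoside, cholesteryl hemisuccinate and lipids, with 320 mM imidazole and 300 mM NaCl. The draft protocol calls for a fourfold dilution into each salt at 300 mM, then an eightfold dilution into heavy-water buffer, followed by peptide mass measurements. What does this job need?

I'll start with what comes along with the protein. Imidazole would be at 320/4 = 80 mM during equilibration and 10 mM during labeling. My potassium sample would also equilibrate with 75 mM sodium.

It is tempting to ignore the imidazole, since both tubes get the same amount. But with this transporter, samples containing it take up more deuterium in several regions in K+ and stay about the same in Na+. Imidazole itself probably drives that. My subtraction would keep the extra uptake, leaving me with inflated increases or missed protection. More replicates would only measure the bias more precisely, and a sodium control would falsely reassure me.

Could I strike out the susceptible peptides? No, because potassium still raises uptake in extracellular loop 3 and the intracellular part of helix 12 after dialysis, and I would throw those real responses away.

I'll rewrite the protocol to dialyze half the eluate into each salt, label both in triplicate, and call a difference ion-dependent only if it then exceeds my replicate error.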